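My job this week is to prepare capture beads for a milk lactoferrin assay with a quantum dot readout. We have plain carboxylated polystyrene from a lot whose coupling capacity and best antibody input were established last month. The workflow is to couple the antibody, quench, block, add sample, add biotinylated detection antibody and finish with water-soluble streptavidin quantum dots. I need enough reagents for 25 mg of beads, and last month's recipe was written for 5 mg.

Seeing dots and carboxylated polystyrene together makes me check the order of operations. Trouble comes when oleate-capped dots are loaded into the beads ahead of conjugation. They end up concentrated at the surface and can take away much of the coupling capacity, even though titration looks as good as ever. With beads like that, I would set aside the plain-bead figures and measure again with a reporter released into the supernatant.

Our dots arrive in the last step, as a water-soluble label. By then the antibody is attached and the remaining activated groups have been quenched. During coupling, the beads are the same plain material that was characterized last month, so those figures apply.

I will simply multiply the recipe by five, including EDC, sulfo-NHS, antibody and buffer volumes, while holding concentrations, pH and times constant. The EDC should be freshly dissolved, and the larger tube needs enough mixing to keep the beads suspended. Afterward I will run our normal blank and lactoferrin standards and release the batch if they pass.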